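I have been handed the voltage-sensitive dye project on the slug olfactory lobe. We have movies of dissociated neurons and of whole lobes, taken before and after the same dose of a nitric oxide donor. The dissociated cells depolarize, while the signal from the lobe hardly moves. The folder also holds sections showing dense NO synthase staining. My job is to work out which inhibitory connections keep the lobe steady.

First I should inhibit NO synthase in some lobes, give others vehicle for equally long, and repeat the same donor dose. The lobe may already make enough NO to saturate its response, whereas dissociated cells have lost that supply. A flat trace therefore need not involve inhibitory connections. The donor bypasses the enzyme, so I can compare the after-minus-before signal between groups. If pretreatment brings back a depolarization, that supports saturation. If it does not, I will verify the block and drug penetration before chasing the circuit.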